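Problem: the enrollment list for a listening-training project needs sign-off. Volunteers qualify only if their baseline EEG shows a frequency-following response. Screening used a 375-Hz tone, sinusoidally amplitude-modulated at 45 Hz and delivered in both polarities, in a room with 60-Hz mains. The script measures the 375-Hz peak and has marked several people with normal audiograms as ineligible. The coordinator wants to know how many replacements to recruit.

Possible cause: The script ignores the stimulus sidebands at 375 ± 45 Hz. Some healthy people have a measurable response only at a sideband, so you may be replacing eligible volunteers.

Remedy: Rescore everyone at both 330 and 375 Hz, including those already accepted. Omit 420 Hz, which is the seventh mains harmonic. Take the difference between the polarity averages and compute its spectrum over an unpadded window containing whole cycles of both targets. Express each target's power relative to the mean of 20 adjacent bins, avoiding mains harmonics and other responses. A ratio above 4.05 at either frequency qualifies the volunteer. This cutoff splits the 0.05 error rate between two tests, so a marginal earlier pass may be lost.

Verification: Apply the same rule to matching numbers of silent epochs to estimate chance passes. Check a clamped-tube recording too, because earphone leakage also contains sidebands.

Decision: Base recruitment on the revised list, as the number recovered is hard to predict and may be zero. Review noise and trial counts for the remaining exclusions, which do not establish a hearing disorder.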